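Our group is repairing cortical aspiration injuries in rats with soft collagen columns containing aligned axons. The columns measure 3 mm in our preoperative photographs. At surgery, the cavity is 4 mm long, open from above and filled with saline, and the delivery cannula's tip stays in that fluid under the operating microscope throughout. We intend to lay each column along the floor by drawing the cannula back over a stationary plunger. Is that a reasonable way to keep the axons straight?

Yes, go ahead with the open cannula. Soft columns are at risk of lengthwise compaction when a needle is driven through brain, because tissue can enter the bore and press the graft against the plunger. That is when a sealed, tear-open sheath is useful. Your tip moves only through saline in an exposed cavity, so no tissue is being forced into it.

Fill the cannula with medium, exclude bubbles, and load the column in the orientation you want. Make sure bleeding has stopped so that you can see the floor. Approach at as shallow an angle as the opening allows, and position the tip just above the place where the leading end should rest. Hold the plunger still and draw the cannula back slowly, letting the column settle without pushing it against a wall.

Before closing, photograph the graft beside a scale and compare its length and straightness with the preoperative picture. Avoid vigorous irrigation, which could float it out of position. Use your usual axon staining to assess the tract itself, since the outline of the gel cannot show that.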